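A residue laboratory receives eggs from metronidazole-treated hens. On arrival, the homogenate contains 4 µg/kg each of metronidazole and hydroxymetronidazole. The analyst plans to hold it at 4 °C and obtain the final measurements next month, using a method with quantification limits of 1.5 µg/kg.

The month at 4 °C matters most, because refrigeration does not preserve these residues.

1. How much will remain? Expect roughly 4 × 0.40 = 1.6 µg/kg of metronidazole, barely quantifiable, and 4 × 0.25 = 1 µg/kg of hydroxymetronidazole, below the limit.

2. What should change? Freeze aliquots immediately at −20 °C, where both last a month. Otherwise, choose a more sensitive method calibrated below those predictions.

3. Can the factors correct a late result? No, the evidence is slim and losses vary. Check retention by comparing stored replicates with the arrival value.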